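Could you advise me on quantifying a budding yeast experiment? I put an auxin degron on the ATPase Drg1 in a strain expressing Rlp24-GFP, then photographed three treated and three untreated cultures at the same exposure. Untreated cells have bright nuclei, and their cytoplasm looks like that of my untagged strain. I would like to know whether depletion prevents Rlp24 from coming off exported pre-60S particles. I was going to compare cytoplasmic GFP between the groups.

Start with where the reporter sits in untreated cells, because that decides whether your comparison will work. Your untreated cytoplasm resembles the untagged strain, so you can go ahead with Rlp24-GFP. Protein trapped outside the nucleus should stand out against that baseline.

I would answer differently if the cytoplasm already rivalled the nucleolus. That happens with RPL24C-YFP in Arabidopsis roots, where blocked release lowers total cytosolic fluorescence despite greater retention on particles. Plant researchers need a downstream factor with a low baseline, such as YFP-NOG1-1. Your strain gives you no reason to switch.

Draw cytoplasmic regions that avoid nuclei and vacuoles, take their mean intensities, and subtract background. Average the cells within each culture, then ask whether auxin raises the value beyond the spread among untreated cultures. You can also report a cytoplasm-to-nucleus ratio, although it will climb if the nuclei merely fade.

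Read a clear cytoplasmic gain as evidence of failed release. To establish that the protein remains attached, check for Rlp24 enrichment in cytosolic 60S fractions from a sucrose gradient.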